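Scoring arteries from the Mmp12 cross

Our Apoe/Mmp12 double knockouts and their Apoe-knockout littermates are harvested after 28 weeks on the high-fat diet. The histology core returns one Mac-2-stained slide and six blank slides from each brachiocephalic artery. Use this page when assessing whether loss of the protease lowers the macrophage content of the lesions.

1. Stain three to five blank sections per mouse for CD68, galectin-3 and nuclei. The core's Mac-2 stain reveals only galectin-3-positive cells and misses many macrophages in late lesions.
2. Compare genotypes on whole-plaque CD68. MMP12 cleaves galectin-3, so deleting it can raise the labelled share and leave Mac-2 looking flat even when macrophages decline.
3. In a separate column, record the proportion of each mouse's CD68-positive cells that also show galectin-3. This describes their phenotype and tells you whether Mac-2 undercounted the genotypes unequally.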